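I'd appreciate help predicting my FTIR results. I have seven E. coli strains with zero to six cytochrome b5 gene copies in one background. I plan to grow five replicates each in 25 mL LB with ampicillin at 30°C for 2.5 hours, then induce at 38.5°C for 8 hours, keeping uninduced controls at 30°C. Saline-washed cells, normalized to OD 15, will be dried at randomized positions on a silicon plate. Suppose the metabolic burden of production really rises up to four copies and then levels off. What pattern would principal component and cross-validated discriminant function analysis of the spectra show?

Let's follow a cell. It grows for 2.5 hours, warms up, and starts diverting amino acids and haem into cytochrome. Over eight hours, it depletes the LB and approaches stationary phase. Could that erase the burden signature? Its growth rate may converge with the others, but accumulated protein and altered composition persist, including through a prompt saline wash. Those are what FTIR measures.

Our cell also feels the medium turn alkaline as it consumes amino acids. Could pH set the pattern instead? We would need large strain differences unrelated to production. With one background and one medium, we expect roughly a few tenths of a unit, mostly following burden itself, and washing removes the spent medium.

So we expect PCA to separate induced from uninduced cultures, partly through temperature, which will shift even the zero-copy strain. Among induced cultures, we should see a progression from zero to four copies, with four, five and six overlapping. Discriminant analysis should sharpen that ordering, with held-out cultures landing near their own groups at low copy numbers and often being confused among the top three. Uninduced strains should cluster much more closely, and protein amide bands will probably feature strongly in the loadings.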